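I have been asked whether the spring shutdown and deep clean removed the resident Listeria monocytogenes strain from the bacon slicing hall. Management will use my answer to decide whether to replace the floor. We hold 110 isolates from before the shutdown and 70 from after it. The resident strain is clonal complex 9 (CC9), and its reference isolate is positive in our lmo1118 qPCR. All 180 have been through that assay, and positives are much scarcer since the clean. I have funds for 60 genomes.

A single CC9 clone can contain members with lmo1118 and members without it, probably because flanking insertion sequences delete the gene. Survivors of the clean could therefore be sitting among my negatives, whatever the reference did. Before I call the strain gone, each negative needs either another identity or a genome.

I will first list the complexes recorded in this hall, falling back on those common in meat processing, and inspect our existing CC9 genomes for the deletion.

Next I need cycle threshold (Ct) cutoffs of our own. I will run known positives and negatives for each assay at the same DNA input as the samples and draw the line just above the early cluster of true positives. A published cutoff can admit late signals from the wrong complex, which could make me discard a survivor. Intermediate values will count as unassigned.

Clear CC9 positives remain candidates. The rest go through the other assays, most frequent complex first, and drop out only on a clear positive. I will confirm the species of those left and give them first claim on sequencing. Remaining slots go to CC9 positives across locations and both periods, plus a few excluded isolates to verify their assignments. If 60 is too few, I will sample both candidate groups and report the others as unresolved. Genome-wide distance to the reference will define a match.

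I can then estimate the share of CC9 that the assay missed as Uf/(P + Uf), where P counts marker positives, U counts unassigned isolates, and f is the CC9 fraction among the unassigned ones sequenced. Searching their reads will separate deletion from PCR failure, since this region can assemble badly. Evidence for frequent loss is narrow, so our share could be tiny. Still, any match after the shutdown, with or without the marker, means I cannot report the strain eliminated.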